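A microbiologist screening for drugs that block bacterial secretion would naturally assume that a partial block partly dims a reporter gene tied to secretion. Yet modest inhibitors can leave it shining, probably because the feedback responds only to severe blockage.

Likewise, mycobacteria with deleted genes restored can grow normally inside amoebae while one restored protein remains undetectable. Growth probably needs less protein than a blot can see. In both cases, an outcome stays whole while its support shrinks.

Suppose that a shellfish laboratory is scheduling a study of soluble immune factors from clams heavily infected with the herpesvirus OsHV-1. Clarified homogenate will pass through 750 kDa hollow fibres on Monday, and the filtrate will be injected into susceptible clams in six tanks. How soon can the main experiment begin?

Infection, like the reporter or bacterial growth, may carry on undiminished when its source is depleted. Leftover virus could then produce effects credited to immune factors.

In oyster preparations, 750 kDa fibres can pass about 5% of this virus, although its size suggests otherwise. Injected oysters can die about as readily as with the full dose, probably because even that fraction is ample. For clams this is a suspicion, and the calendar needs room to test it.

Begin only after a full survival pilot comparing filtrate, feed and seawater, with viral genomes per injection measured by qPCR. Include 500 kDa, the largest cutoff that limited oyster evidence supports, and adopt a membrane only when its filtrate shows no infectivity in the clams.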